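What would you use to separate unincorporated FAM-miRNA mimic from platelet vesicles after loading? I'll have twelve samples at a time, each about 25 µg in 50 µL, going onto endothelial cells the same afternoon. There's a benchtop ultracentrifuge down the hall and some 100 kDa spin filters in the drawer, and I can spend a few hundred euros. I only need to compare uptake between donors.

I would leave it in. Pelleting 25 µg can lose nearly all the signal, and naked mimic usually enters cells poorly. Load in Opti-MEM, add each whole mixture to cells at equal vesicle input, and subtract the signal from mimic alone, processed identically and at the same final concentration.

Check loading by flow on aliquots captured on aldehyde/sulfate latex beads, alongside mimic alone, so that loading differences don't pass for donor differences in uptake.

If free mimic swamps the signal, use the 100 kDa filters, which pass the roughly 14 kDa mimic. Rinse with PBS, dilute samples to 500 µL and spin at about 5,000 g to 50 µL. Repeat three times without drying, and pipette over the membrane when recovering. Check recovery and FAM fluorescence, then dose by protein or particle count. Filters retain aggregates too, so if washed mimic alone gives signal, switch to small size exclusion columns.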